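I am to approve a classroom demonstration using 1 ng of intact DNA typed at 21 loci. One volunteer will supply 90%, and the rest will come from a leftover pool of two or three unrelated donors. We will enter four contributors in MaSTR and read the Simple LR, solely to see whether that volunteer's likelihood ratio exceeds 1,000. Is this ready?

Four is an imposed count, and a model with a surplus part will find something for it to fit. In MaSTR, overcounting can lift non-contributors' Simple LRs above 1, probably through matches to different components at different loci. The Overall LR, despite its "sub-sub-source" label, addresses contribution by averaging whole-profile ratios over positions, and leaves such people below or near 1.

We may well be overcounting. However, our only comparison is with someone supplying nine tenths of the DNA. The two statistics differ little for a clear major, and a full profile should clear 1,000 by many orders of magnitude on either. The answer cannot turn on this choice, so I'll approve the plan as written.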